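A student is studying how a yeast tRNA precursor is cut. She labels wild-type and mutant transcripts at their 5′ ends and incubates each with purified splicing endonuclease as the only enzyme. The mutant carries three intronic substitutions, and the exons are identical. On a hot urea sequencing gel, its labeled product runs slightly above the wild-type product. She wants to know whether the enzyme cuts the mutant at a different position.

Most people would first size the two products against a ladder and read the slower one as longer. Here that is the right approach.

The reading becomes unsafe when the band is an intron circle. A small closed RNA may retain structure in urea, and a few substitutions can slow it without changing its junction. Such a shift cannot be attributed to cleavage without junction sequences. This reaction, however, contains no ligase, and the label follows the 5′ exon. The product is a short linear RNA, whose mobility on a hot denaturing gel tracks its length.

Map the cut as follows.

1. Prepare a partial alkaline hydrolysis ladder from each labeled precursor to obtain a band at every nucleotide.
2. Prepare a partial RNase T1 digest of each under denaturing conditions. This marks the guanosines and lets you number the ladder.
3. Heat the samples in formamide loading buffer. Run each reaction beside its own ladders and a control incubated without enzyme.
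4. Confirm that the product appears only with enzyme, so that a spontaneous break is not mistaken for a cut.
5. Find the ladder band that matches the product. A 5′-labeled fragment of n nucleotides places the cut between positions n and n + 1. These ladders are suitable because their fragments, like the endonuclease product, carry a phosphate at the 3′ end.
6. Subtract the wild-type length from the mutant length. A positive difference is the distance the cut has moved into the intron.
7. Repeat with independent reactions to confirm the assignment.

The student can report the 5′ cleavage position directly from this gel. Her label reveals only the cut nearest to it, so she should repeat the mapping with 3′-labeled precursors if she also wants the other site.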